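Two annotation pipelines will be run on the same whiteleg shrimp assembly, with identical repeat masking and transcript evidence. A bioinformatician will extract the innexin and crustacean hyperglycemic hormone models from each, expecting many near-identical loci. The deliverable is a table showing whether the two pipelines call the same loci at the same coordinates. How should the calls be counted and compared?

**Rationale.** Near-identical copies in these families need extra care when their number is offered as evidence that shrimp duplicated its own genes. The whiteleg shrimp genome holds multiple copies of a nimavirus whose host-like genes appear to raise both family counts, so such a claim requires identifying the repeated block around each copy. Here the deliverable is agreement between tools given identical input. A locus called by both is an agreement whatever its origin, so raw counts and coordinates are the right data.

**Procedure.**

1. Confirm that both outputs use the same contig names and coordinate conventions.
2. Identify family members in both protein sets with the same search and settings. Collapse alternative transcripts so that each locus counts once.
3. Record each pipeline's raw count for each family, with the contig, strand and coding exon coordinates of every model.
4. Pair models whose coding sequences overlap on the same contig and strand. Use position for pairing, because a best sequence match can link near-identical copies from different places.
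5. Classify loci as paired one to one, found only by the first pipeline, or found only by the second. List split and merged models in their own category.
6. Calculate agreement as paired loci divided by the sum of paired loci and loci unique to either pipeline. Give the number of splits and merges beside it. Equal totals alone would not show agreement, since the tools could reach them through different loci.
7. Among paired loci, report the fraction with identical coding exon boundaries, and view the disagreements in a genome browser to describe how they differ.

**Reporting.** The table will have one row per locus and a summary for each family, with totals headed "loci called". All near-identical loci will stay in, and the comparison will proceed on the raw calls.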